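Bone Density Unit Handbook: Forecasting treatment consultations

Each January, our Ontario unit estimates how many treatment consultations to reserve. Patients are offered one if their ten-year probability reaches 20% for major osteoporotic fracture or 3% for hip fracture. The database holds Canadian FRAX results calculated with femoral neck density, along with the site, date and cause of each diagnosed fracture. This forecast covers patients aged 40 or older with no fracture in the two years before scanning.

1. Tally each patient's separate low-trauma clinical fractures, omitting skull, neck, hand, ankle and foot sites. Mark vertebral fractures. FRAX reduces this history to yes or no, so its raw scores would reserve too few appointments.
2. Confirm that prior fracture was entered for everyone with a qualifying break, because the corrections build on that entry.
3. Where the tally is at least two, scale major fracture risk by 1.3 and hip risk by 1.7, since both are underestimated.
4. Where the only fracture is a clinical vertebral one, scale major fracture risk alone by 1.3. Never combine this with step 3, which already covers spinal involvement.
5. Retain all other scores, including those after an isolated hip fracture, as they are already about right.
6. Only now count patients meeting either cutoff. Someone with three fractures and 1.9% hip risk moves to 3.2% and needs a slot.
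7. Repeat the forecast with raw scores to show its sensitivity. The factors have only internal validation, mostly in women, and 1.7 is approximate.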